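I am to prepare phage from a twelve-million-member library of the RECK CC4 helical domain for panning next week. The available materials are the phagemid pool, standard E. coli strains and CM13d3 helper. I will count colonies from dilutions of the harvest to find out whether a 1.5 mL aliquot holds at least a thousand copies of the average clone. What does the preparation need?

My main decision is the producer cell. If I superinfect an F-positive strain, this library will yield several logs less than unmodified CC4 would, leaving me far short. Electroporating it into DH5alpha that already harbors CM13d3 restores the yield.

I need 36 million transformants to hold about 95% of an even pool. At 10^10 colony-forming units per mL, my aliquot would average 1,250 copies per clone, and I will calculate the real figure from the library's titer. My first task is to make electrocompetent DH5alpha carrying the helper.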